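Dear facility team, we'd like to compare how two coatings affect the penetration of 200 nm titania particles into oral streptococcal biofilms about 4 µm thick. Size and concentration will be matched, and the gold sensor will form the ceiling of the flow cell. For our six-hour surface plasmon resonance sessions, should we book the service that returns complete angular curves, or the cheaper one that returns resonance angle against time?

Settling is the first concern with particles this dense, but gravity won't deposit them on an overhead sensor. Our hesitation is that the cheaper service gives one output for a system with two moving parts. When a host material thins out as something enters it, the changes can cancel, and nothing in that output lets you recover either one.

Titania reaching the 300–400 nm nearest the gold should increase the angle, while any loosening there would reduce it. With similarly sized ceria-core silica, a biofilm's angle can fall for about eight hours irrespective of penetration, probably for this reason. The evidence is narrow, so we can only suspect the same of your materials. If it holds, six hours of angles could make a successful coating look useless.

Please book the complete curves. They contain the reflectivity at the plasmon minimum, which is the better early indicator with ceria-core particles and should also respond to a strong scatterer like titania. Don't plan around the waveguide feature, because in films this thin it can be indistinct and disappear after dosing.

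Include a particle-free control, and inject after both angle and minimum reflectivity have settled. We'll fit each dip without rescaling and compare the coatings on the size and speed of any sustained, control-subtracted reflectivity rise. To validate this for titania, allow one run of 24–48 hours and arrange confocal imaging, which should find particles at the base wherever the rise reflects penetration.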